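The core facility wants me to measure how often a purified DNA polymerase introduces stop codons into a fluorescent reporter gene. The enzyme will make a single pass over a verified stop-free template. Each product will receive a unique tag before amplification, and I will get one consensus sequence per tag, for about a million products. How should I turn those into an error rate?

Matching stops inflate a rate when they descend from one mutation, as probably happens when several genomes from an acute hepatitis C patient share one. Could my products inherit a stop? The template has none, and no tagged product is copied from another. Amplification copies are already reduced to one consensus. Two tags with the same stop therefore represent two errors, and among a million products I should expect such matches. I will count every stop in the consensus sequences and divide by the total stop-creating opportunities, as usual.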